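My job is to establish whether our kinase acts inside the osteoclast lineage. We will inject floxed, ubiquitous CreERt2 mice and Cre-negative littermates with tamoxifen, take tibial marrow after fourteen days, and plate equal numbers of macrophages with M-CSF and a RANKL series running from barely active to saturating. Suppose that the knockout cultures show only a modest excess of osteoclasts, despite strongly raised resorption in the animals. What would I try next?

The usual suspect would be too much RANKL masking the difference, but the dose series takes care of that. What bothers me is that my control over the cells' environment starts only at plating. Cells arrive already shaped by where they have been. Some Haemophilus strains from a heme-poor starter look healthy at first in starvation medium yet yield erratic RNA, probably because they bring so little in reserve.

My precursors will bring fourteen days of exposure to mutant stroma and hormones. I would be tempted to wait longer after injection, or add animals, but waiting might deepen any priming and more donors would repeat it. I could end up with a handsome result and a false claim of cell autonomy.

Even the modest excess might be entirely carry-over. For at least one kinase family, marrow makes more osteoclasts after deletion in the mouse, with no detectable change after deletion in the dish. So I will move the deletion. Macrophages from never-injected mice of both genotypes will get vehicle or 300 nM 4-hydroxytamoxifen for 72 hours before RANKL. I will confirm loss by immunoblot, measure TRAP-positive multinucleated cells and hydroxyapatite resorption, and correct for the drug's effect in Cre-negative cells. If deletion is efficient, the effect is near zero, and its confidence interval excludes the original excess, I will turn to other cell types with lineage-restricted Cre lines.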